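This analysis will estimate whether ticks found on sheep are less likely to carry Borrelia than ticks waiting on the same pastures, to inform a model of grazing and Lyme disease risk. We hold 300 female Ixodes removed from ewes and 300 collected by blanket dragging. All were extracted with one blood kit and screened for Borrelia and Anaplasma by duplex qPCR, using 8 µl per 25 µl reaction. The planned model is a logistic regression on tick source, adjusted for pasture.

A negative call arises when a tick is uninfected or when its extract blocks amplification. Ticks from hosts, even flat and kit-purified ones, can block a target entirely while other reactions show normal Cq values, which could mimic a protective effect of sheep. Because findings vary among laboratories, we will first spike both targets into 40–50 negative sheep-tick extracts across feeding stages, at 2, 5 and 10 µl, alongside a spike-only control. We will count failures per target, choose a volume with none, expected to be 2 µl, and retest both groups' negatives there in duplicate before modelling.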